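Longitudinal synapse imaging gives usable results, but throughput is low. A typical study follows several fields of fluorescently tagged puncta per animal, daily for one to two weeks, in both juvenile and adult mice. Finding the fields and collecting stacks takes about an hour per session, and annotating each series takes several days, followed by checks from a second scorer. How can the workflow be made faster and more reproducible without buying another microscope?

Automate the annotation first, since it costs days while acquisition costs hours. Register each series in 3D using vessels or a structural channel, detect puncta with ilastik or a spot detector, and, where they stay in place, link them across days with TrackMate or a short script. People then review only gains, losses and uncertain matches, shown as small crops across consecutive days, plus a sample of stable puncta.

Juvenile presynaptic puncta can move, split and merge within minutes, which daily linking scores as turnover. Before linking those, take stacks every 30 seconds for up to 30 minutes. Unless movement beyond your matching radius is negligible, report net density change per field, which is also quicker, and track individual puncta only in movies.

Tune the pipeline on series you have already scored and test it on different animals, checking juveniles and adults separately because growth may require affine or gentle nonrigid registration. Once it agrees with your scorers as well as they agree with each other, freeze the settings and scoring rules. The second scorer can then check a blinded, random 10 to 20%. If labelling is too dense for reliable detection, manual scoring of registered crops still saves time.

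At the microscope, use a repeatable headplate mount, a vessel map, saved coordinates relative to one landmark, and a fixed configuration with scripted multiposition acquisition. Trim stacks to the depth you analyse, plus a margin. Take occasional back-to-back stacks to measure false turnover.

Adults can often be imaged every two to four days, but keep daily sessions for short-lived stationary puncta and compare ages over matching intervals. Spend the freed time on more animals, which usually adds more power than extra fields.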